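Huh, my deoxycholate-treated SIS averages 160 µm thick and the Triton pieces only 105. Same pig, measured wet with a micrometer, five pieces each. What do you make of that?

It could be swelling or different starting tissue. Deoxycholate can loosen the collagen so that it holds more water, though Triton pieces could also have compacted. But jejunal SIS has a smooth region beside a thicker, wrinkled one, so check whether your sets look different, especially if you split the sheet lengthwise. If so, repeat with both detergents in each region. SIS also varies along the gut and with scraping, and a micrometer squashes wet tissue enough to matter.

Soak both sets in the same PBS for an hour, then remeasure between coverslips under a constant light load, with untreated SIS from matching regions if you have it. Weigh equal punches blotted, then again after a water rinse and drying. Similar dry mass with more water means swelling. Higher dry mass means more tissue, so if the regions match, check an H&E for leftover mucosa or muscle.

Both values are plausible for SIS. For tensile tests, report force per width too, since swelling alone lowers calculated stress.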